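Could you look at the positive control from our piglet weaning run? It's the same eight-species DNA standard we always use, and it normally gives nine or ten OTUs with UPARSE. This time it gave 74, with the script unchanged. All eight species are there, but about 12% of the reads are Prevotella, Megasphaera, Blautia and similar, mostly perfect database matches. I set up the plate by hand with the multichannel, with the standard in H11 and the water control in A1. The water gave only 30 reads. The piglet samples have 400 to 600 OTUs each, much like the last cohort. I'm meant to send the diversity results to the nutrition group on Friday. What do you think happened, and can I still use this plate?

Most likely, piglet DNA or amplicon got into the standard. Those are typical pig gut genera, and perfect matches point to real organisms rather than sequencing errors. The plate may well be usable, but first establish whether only H11 was affected. Your water argues against contaminated reagents, but A1 is too far away to reveal local carryover, and normal OTU counts cannot exclude mixing between similar samples.

I would check these in order:

1. Compare the extra sequences with every sample, ideally as exact variants, especially H10, H12, G11 and the preceding wells in row H. A match to one donor in similar proportions suggests a splash or tip carryover.
2. Check the sample sheet and indexes. If the likely donors share an index with H11, suspect index contamination or misassignment. Ordinary hopping is very unlikely to reach 12% unless the standard yielded few reads, so check its depth and any unused index combinations.
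3. If no donor stands out, test the standard tube against a fresh aliquot with a Prevotella PCR. A contaminated tube would explain the result without implicating the plate.
4. Test whether neighbouring wells are more alike than distant ones, allowing for pen, litter, age and treatment. Also look for gradients along the pipetting direction.

If the problem is confined to the tube or one local transfer, use the plate, and confirm that the conclusions hold without any suspect neighbours. If mixing is widespread, repeat the PCR and sequencing from the original extracts. Do not subtract the extra OTUs, since they are real members of your piglet communities.

For Friday, send the results with a note on the control if these checks are reassuring. Otherwise, mark them provisional and hold back richness, which is particularly sensitive to carryover. Next time, spin plates before unsealing, randomise treatments and put a blank beside the standard.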